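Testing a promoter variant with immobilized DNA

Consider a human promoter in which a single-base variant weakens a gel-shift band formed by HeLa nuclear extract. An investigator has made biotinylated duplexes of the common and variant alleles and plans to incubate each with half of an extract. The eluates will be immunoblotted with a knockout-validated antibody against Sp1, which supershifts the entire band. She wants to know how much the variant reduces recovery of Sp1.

The design of a pull-down depends on what must be distinguished in the eluate. When mass spectrometry is used to seek an unknown factor, every sticky protein becomes a rival candidate, and traces of the true factor on mutant DNA may get it wrongly excluded. It can then help to bind twice, passing each supernatant to fresh beads of the other type.

Here the protein is already known, and a specific antibody reports on it alone. Other proteins will bind the beads, but they create no list of candidates. Any Sp1 on the variant DNA is part of the desired measurement, and depleting it from that half beforehand would exaggerate the difference. The ordinary side-by-side comparison is correct.

Begin by loading equal portions of streptavidin beads with equal amounts of each duplex, and check coupling by measuring the DNA left unbound. Include beads without DNA to reveal binding to the support. Adjust the extract to the buffer used for the gel shift, add poly(dI-dC), and spin out any precipitate. Set aside some input, then give each bead portion the same amount of extract.

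Mix for about an hour at 4 °C. Collect the beads and wash them three times in binding buffer, keeping volumes and times the same. Elute by heating in equal volumes of SDS sample buffer. Run the eluates on one gel beside a dilution series of the input, transfer, and probe for Sp1.

Use the dilution series to check that the bands fall within the linear range. Calculate relative recovery as (variant signal − bare-bead signal) / (common-allele signal − bare-bead signal). Repeat with at least three independent extracts, and report the ratios and their spread. A ratio consistently below one means that the variant recovers less Sp1 under these conditions, and one minus the ratio gives the fractional reduction.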